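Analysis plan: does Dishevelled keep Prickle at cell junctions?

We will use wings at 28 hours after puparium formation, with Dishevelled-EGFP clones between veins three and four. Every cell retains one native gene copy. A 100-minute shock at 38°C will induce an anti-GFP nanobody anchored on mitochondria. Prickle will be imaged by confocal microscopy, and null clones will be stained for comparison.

The primary outcome will be cytoplasmic Prickle immediately after the shock, because an hour's delay can conceal release. Hourly samples will track its return.

We will measure identical membrane-free circles in consecutive cells proximal and distal to each clone, averaging within wings. Reference cells will lie where this profile reaches baseline, as bordering cells can also be affected.

We will not presume rescue by native Dishevelled, since capture can act dominantly, and will repeat the experiment without it. Junctional Prickle in null clones will not overrule acute release, because those cells may have adapted.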